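Can a standard temperature setting make something seem scarce? In chromatography, extracts often queue in a chilled tray. Very greasy pigments called carotenoid esters can steadily lose signal there, probably because they crystallise, while more soluble pigments hold steady.

In cell culture, serum is customarily heated before use. It still nourishes cells, but less of the signalling protein Wnt3a ends up bound to its serum carrier, which the heat probably damages. The mechanisms appear to differ, yet each convention selectively depletes one part of an outwardly normal mixture.

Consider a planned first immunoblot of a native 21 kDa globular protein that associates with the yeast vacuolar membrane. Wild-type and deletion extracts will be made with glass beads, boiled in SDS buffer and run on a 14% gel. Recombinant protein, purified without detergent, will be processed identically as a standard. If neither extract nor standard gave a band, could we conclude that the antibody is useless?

Every sample, including the control, passes through one temperature treatment, so anything intolerant of it will be missing everywhere. Boiling takes the place of the cold tray or the serum bath, and the target that of the ester or carrier. Heat loss and a poor antibody would give the same blank, and a good reagent might be thrown away. Rewarming may recover a chilled pigment, but we cannot count on cooling to recover a boiled protein.

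The conclusion would be premature. Boiling can remove the signal even of a compact, detergent-free, membrane-associated protein, as it does with bacterial ComFC, possibly through aggregation. Whether the yeast protein follows suit needs testing. Make fresh extracts cold with protease inhibitors, add reducing Laemmli buffer, and split both extracts and standard. Compare 10–15 minutes at room temperature with five minutes at 95 °C on one gel. An unheated band that disappears in the deletion strain would clear the antibody.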